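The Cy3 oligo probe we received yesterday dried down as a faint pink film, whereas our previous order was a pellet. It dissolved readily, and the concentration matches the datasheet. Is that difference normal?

Yes, that's normal. Oligos can dry as a film or a compact pellet depending on the drying conditions, and the same amount of Cy3 looks much paler when spread thinly. Since it dissolved readily and the concentration matches, use it at your usual dilution. Store the stock in small aliquots at -20°C, protected from light.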